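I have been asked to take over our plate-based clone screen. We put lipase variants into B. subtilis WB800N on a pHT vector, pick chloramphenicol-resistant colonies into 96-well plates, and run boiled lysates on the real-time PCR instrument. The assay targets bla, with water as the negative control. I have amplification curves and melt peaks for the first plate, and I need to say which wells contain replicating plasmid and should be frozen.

Water cannot tell me what the host contributes, and this host contains the target. Although the usual genotype omits it, WB800 and WB800N have a pBR322-derived plasmid integrated at ispA. It includes bla, the ColE1 origin, much of tetA, and cat, split by neo in WB800N. I should expect the same melt peak from cells that never saw our vector.

Changing primers only partly helps. Our vector can recombine with that region, leaving a resistant clone with just the marker or with an integrated lipase cassette. My first recommendation is therefore to move to KO7, which lacks vector remnants, and also delete wprA if we need all eight protease deletions.

For the existing clones, I will do the following.

1. I will restreak several candidates per variant and include untransformed WB800N in every test.
2. I will amplify across a vector-lipase junction, which establishes the cassette's presence but leaves its location open.
3. I will patch onto neomycin. Sensitivity suggests that vector cat replaced the disrupted copy, but resistant clones could still be integrants.
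4. I will give the cells 1 mg/mL lysozyme for 30 minutes at 37 °C and miniprep them.
5. I will run each preparation uncut and digested beside the original construct. This decides the matter: I need free plasmid and all predicted fragments, with neither in the host control.
6. If there is too little DNA to see, I will transform E. coli with it and digest several recovered plasmids. I will record that as weaker support, since rare excised circles also transform.
7. I will freeze only clones that pass, and recheck them after expression or whenever yield drops.

A passing clone could also hold an integrated copy. If that matters, I will test chromosome-vector junctions or sequence the genome and assemble it de novo, since reference mapping alone misses foreign DNA. I have no measured integration rate, so these checks rest on the mechanism.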